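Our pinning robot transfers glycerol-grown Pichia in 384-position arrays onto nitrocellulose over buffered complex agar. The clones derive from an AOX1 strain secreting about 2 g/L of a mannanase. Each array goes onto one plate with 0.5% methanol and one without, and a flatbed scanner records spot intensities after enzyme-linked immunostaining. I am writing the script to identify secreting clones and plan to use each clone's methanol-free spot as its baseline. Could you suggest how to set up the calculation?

Pin empty-vector controls on every membrane and use them as the baseline: signal equals spot darkness minus median empty-vector darkness on that membrane. Call clones positive when they clearly exceed the controls' scatter. Your proposed subtraction could score excellent producers near zero, since strong secretors can stain maximally without methanol. Partial derepression probably supplies enough protein to saturate the stain, which scanning cannot undo. This is not well established, so pilot one pair of arrays, incubating the methanol-free plate separately. Rank equally dark clones using serially diluted supernatants from density-matched cultures.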